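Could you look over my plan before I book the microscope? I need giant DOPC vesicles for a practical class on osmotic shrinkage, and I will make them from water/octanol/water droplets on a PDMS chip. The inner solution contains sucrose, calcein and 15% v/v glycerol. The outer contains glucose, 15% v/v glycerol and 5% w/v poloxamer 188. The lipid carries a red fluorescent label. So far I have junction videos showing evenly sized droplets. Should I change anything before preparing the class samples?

Keep your 5% poloxamer and run the preparation as planned. That concentration is a concern in glycerol-free solutions, where it can burst vesicles as the octanol pulls away. Even there, some labs lose nearly everything and others have no trouble, for unknown reasons. Both of your aqueous solutions contain 15% glycerol, so you have the customary formulation and no reason to adopt the 0.1% used to rescue glycerol-free preparations.

1. Match the osmolarities of the inner and outer solutions, so that the vesicles do not swell or shrink before the class begins.

2. Give the outer and downstream channels their usual hydrophilic coating, which keeps octanol from sticking to the walls.

3. Start the three streams and return to the settings that gave you even droplets. Let production settle before collecting.

4. Allow the octanol to gather into a side pocket and separate. Transfer the sample gently, avoiding the oil that floats to the top.

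5. Since performance varies between setups, inspect a small portion first. Count red membrane rings that enclose green calcein, and note any remaining oil caps. Use fluorescence because vesicles are faint in brightfield, and loose oil drops appear whether or not the membrane survived.

6. If the lesson depends on having single bilayers, add α-hemolysin to one aliquot. Its pores should release calcein while an untreated aliquot stays bright.

7. Rehearse the exercise by adding outer solution with extra glucose, keeping glycerol and poloxamer unchanged. Measure diameters before and afterward.

Once you see plenty of filled, cap-free vesicles that shrink as expected, prepare the class samples with the same solutions.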